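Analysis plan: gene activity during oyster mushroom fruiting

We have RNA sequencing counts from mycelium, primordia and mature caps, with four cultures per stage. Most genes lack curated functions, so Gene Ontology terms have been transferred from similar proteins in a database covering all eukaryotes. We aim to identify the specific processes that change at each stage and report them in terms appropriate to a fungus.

The permitted vocabulary will comprise terms experimentally supported in any fungus, terms restricted to fungi, and all their ancestors, with the source of each ancestor logged. We will not delete whole branches under taxon constraints, because a term validly curated for a clade can sit beneath one forbidden to it.

Each constraint conflict will receive individual review. Real fungal processes will stay. Records that look computational despite manual evidence codes will go, after which ancestors will be recalculated.

Transferred terms outside the vocabulary will be replaced by the most specific permitted ancestor on each upward route. Originals will be archived and replacements considered provisional. Enrichment will use all expressed genes, processed identically, as background.

We will account for lost experimental annotations and trace remaining animal or plant terms. Because fungal evidence comes largely from yeasts, we will also search excluded terms for fruiting functions needing manual addition.

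This procedure has been illustrated in plants, and no accuracy gain is established. We will therefore count fungal conflicts and assess predictions against experimental annotations withheld from vocabulary construction.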